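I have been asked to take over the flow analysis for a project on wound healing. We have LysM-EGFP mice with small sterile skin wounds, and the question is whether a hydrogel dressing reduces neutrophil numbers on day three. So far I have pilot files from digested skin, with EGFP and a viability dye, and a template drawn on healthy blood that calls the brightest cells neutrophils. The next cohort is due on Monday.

Before counting, I need to know whether bright still means neutrophil in a wound. EGFP reports lysozyme promoter activity, and activation or maturity can change that. In spleens with established Listeria infection, the normally distinct neutrophil and monocyte histograms largely coincide. The evidence for that is narrow and doesn't tell me what skin does, so I need my own check.

On Monday I'll add CD11b, Ly6G and Ly6C. Among CD11b-positive cells, I'll call Ly6G-positive, Ly6C-intermediate cells neutrophils and Ly6G-negative, Ly6C-high cells monocytes. I'll run dressed wounds, undressed wounds and unwounded controls at the same settings, including healthy blood to confirm that I can see the resting gap.

For each mouse, I'll take the ratio of the two EGFP medians. I'll also bin both histograms identically, scale each to total one, and add up the smaller value in each bin to get their overlap.

Checking both arms matters most, because a dressing that merely dimmed neutrophils would appear to remove them. If overlap is substantial, I'll count by antibodies and label the pilot's green cells myelomonocytic.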